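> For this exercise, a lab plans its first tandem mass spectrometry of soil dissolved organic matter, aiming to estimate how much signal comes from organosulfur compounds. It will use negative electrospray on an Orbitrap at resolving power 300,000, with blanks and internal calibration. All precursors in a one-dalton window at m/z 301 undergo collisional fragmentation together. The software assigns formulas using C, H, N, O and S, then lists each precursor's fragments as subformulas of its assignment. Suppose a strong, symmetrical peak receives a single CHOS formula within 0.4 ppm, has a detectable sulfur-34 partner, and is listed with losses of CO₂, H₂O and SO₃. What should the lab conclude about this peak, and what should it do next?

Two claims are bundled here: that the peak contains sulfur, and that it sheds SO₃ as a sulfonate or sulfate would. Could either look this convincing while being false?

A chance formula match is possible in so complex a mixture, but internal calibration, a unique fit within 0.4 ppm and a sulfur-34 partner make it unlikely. The sulfur claim could, however, be true of only part of the peak. At this mass and resolving power, compositions within about one millidalton merge, and a close pair need not distort the shape. The unique fit excludes close rivals made of C, H, N, O and S. It says nothing about ions containing phosphorus, chlorine or fluorine, which were never candidates. Merely detecting sulfur-34 does not exclude them either, and any sulfur-free ion hidden there would inflate the estimate.

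Fragmentation could expose such an ion through losses like HPO₃, HCl or HF. Yet those can never be subformulas of a CHOS assignment, so the software would print the same tidy list for a pure peak and a mixed one. Nor does its SO₃ entry establish a sulfonate or sulfate, since other precursors in the window could supply that fragment.

I would report sulfur as supported and purity as untested. Before adding the whole intensity to the organosulfur total, the lab should match unfiltered precursor-to-fragment mass differences against reference losses that include the omitted elements, with decoy losses to gauge chance. Where such matches recur, it should flag the peak and reassign it with a wider element list. Because a match does not prove parentage, any chlorine candidate should be checked for its partner 1.997 daltons higher.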